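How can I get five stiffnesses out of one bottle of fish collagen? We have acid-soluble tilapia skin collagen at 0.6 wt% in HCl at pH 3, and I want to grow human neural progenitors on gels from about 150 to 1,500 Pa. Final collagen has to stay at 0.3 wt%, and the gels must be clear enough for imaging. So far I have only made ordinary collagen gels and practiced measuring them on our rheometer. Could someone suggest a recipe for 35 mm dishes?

Gel the acidic collagen directly with the crosslinkers EDC and NHS. Hold the NHS:EDC molar ratio at 0.1, and vary EDC from 22 to 100 mM.

The ratio matters most. You may be tempted by the 0.5 or 1 familiar from coupling protocols, but there stiffness stops following dose linearly, so targets are hard to hit. Dropping NHS altogether leaves gels two to three times softer.

Use these final concentrations. The middle three are interpolated estimates.

| EDC (mM) | NHS (mM) | Approximate G′ (Pa) |
|---|---|---|
| 22 | 2.2 | 150 |
| 37 | 3.7 | 500 |
| 53 | 5.3 | 800 |
| 77 | 7.7 | 1,150 |
| 100 | 10 | 1,500 |

Skip 10 mM EDC, which cannot make a stable gel. Going above 100 mM gains little because stiffness levels off.

1. Leave your collagen at pH 3. Do not add your usual neutralizing buffer, which encourages cloudy fibrils.
2. Dissolve fresh EDC and NHS at twice the listed concentrations in water with NaCl, using identical salt for every gel.
3. Chill both solutions on ice, combine equal volumes, and shake about 20 times.
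4. Spin for one minute at 1,000 rpm and 4 °C, then return the tube to ice.
5. Promptly pour 2 mL per dish and leave overnight at 25 °C.
6. Wash in PBS six times, for 40 minutes each.
7. At 24 hours, measure gels made with 22, 50 and 100 mM EDC between parallel plates at 37 °C. Interpolate between neighboring points to refine your doses.

Look for transparent gels about 1.5 mm thick, with the storage modulus G′ above the loss modulus throughout a frequency sweep. The recipe rests on one laboratory's collagen, so do calibrate your own lot. Seed your progenitors on top, after applying an adhesive coating such as vitronectin.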